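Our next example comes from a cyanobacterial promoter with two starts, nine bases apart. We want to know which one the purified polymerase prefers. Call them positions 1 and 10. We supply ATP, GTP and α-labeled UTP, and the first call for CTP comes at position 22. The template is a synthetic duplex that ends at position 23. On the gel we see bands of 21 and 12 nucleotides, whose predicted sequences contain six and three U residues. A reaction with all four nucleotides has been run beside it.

Begin by predicting the lengths. A chain stops just before the position it cannot fill, so we subtract the start from the stop. Twenty-two minus one is 21, and twenty-two minus ten is 12. Both match our bands.

Now ask whether the downstream start could also have made the longer one. Sometimes it can. Withholding a nucleotide does not stop every polymerase, because stocks contain impurities and enzymes make mistakes. If there were another call for C nine bases beyond the first, escaping downstream chains would stall there at precisely 21 nucleotides. Our long band would give only an upper limit, and we would need to identify its 5′ end, preferably with the downstream start's γ-labeled nucleotide.

But look at where this DNA ends. A polymerase that starts at 10 and slips past 22 runs out of template after 23. Its product is 14 nucleotides long. Even an extra untemplated base or two leaves it well short of 21, and the gel separates those sizes easily. So we can assign these bands by length, with no further labeling experiment.

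Next, glance at the complete reaction. There we expect run-off products of 23 and 14 nucleotides. Any small bands that look the same in both lanes are probably abortive products, and we leave them out.

Then measure our two bands within the imager's linear range, and subtract the local background from each. Remember that a longer RNA can be brighter simply because it holds more label. Divide the 21-mer's signal by six and the 12-mer's signal by three to put them on a per-molecule footing.

Finally, divide the corrected 21-mer value by the sum of the two corrected values. That is the upstream share of the RNA. Provided turnover is similar at the two starts, a share above one half means that the polymerase prefers position 1.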